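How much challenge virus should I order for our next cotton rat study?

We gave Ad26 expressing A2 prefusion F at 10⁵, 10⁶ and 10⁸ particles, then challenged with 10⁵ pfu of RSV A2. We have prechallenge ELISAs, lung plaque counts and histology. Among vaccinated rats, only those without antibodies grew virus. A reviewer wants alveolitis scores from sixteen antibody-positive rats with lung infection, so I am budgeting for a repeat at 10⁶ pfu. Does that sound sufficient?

Change the strain and the vaccine dose together: use RSV B Wash 18537 at your existing 10⁵ pfu, and put most rats at 2×10⁵ to 6×10⁵ particles, weighted toward the lower dose. Seroconversion almost guarantees lung protection against A2, even at 10⁶ pfu, so your repeat would probably just add background alveolitis. Switching to B alone also disappoints, because cross-protection is nearly complete from about 10⁶ particles.

That range may not transfer to your lot. Try two- to threefold dose steps first, looking for about 75% seroconversion. Challenge at week seven and take lungs five days afterward. Divide sixteen by the fraction that are both seropositive and infected. If that is a third, order 48 plus spares, with additional rats for controls and a protective dose.

Count binding or neutralizing antibodies as positive. Report infected responders, protected responders and infected nonresponders separately, each against mock, prior-infection and formalin-inactivated vaccine controls. The last must show significantly more alveolitis than the other two. Even a clean result cannot rule out risk in infants.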